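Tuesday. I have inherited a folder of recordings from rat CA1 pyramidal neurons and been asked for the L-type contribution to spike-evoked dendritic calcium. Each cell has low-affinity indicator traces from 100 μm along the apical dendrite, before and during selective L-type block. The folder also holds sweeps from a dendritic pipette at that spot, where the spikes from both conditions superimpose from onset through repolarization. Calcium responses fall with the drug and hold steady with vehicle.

What would stop me from simply subtracting? The danger comes when a drug changes the spike that opens the channels. A lower spike should recruit fewer channels of other types, making the blocked type look too important. A broader one, as can follow lost activation of calcium-dependent potassium channels, admits extra calcium and makes it look too minor. Reports of these effects are inconsistent across preparations, so the thing to consult is the voltage in these particular dendrites. Somatic sweeps would not settle it.

I already have that evidence. The pipette sat where the calcium was imaged, and neither height nor repolarization changed. The unblocked channels therefore received the same stimulus in both conditions. There is no reason to request another series with potassium channels blocked.

I will take the ordinary route: average the trials within each condition, compute 1 − (drug ΔF/F)/(control ΔF/F) for every cell, and summarize with a confidence interval. Since block is selective and vehicle responses are steady, I will call this the approximate L-type share at that site.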